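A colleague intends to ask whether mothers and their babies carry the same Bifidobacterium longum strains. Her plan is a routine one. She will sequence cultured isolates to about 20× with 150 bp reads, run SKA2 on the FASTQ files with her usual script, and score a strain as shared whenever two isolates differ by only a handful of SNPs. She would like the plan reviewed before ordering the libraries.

One setting needs changing, or she risks overstating sharing. SKA2 normally drops k-mers seen fewer than five times, which at 20× costs well over half the real SNPs in simulated reads from pneumococcus and Mycobacterium tuberculosis. Requiring three lifts recall to around 90%. To find her own value, she should run `ska cov` on her lowest-depth isolates and try its fitted cutoff, or the trough between the peaks, against 5. If missing sites drop and `ska nk` totals near genome size, she should rebuild everything with that `--min-count` and score sharing from those distances.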